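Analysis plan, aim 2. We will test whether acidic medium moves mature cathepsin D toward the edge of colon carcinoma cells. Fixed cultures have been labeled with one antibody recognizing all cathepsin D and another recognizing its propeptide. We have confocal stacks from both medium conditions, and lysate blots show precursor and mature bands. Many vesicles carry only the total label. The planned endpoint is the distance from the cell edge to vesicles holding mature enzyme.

Ordinarily, vesicles without propeptide signal would be scored as mature, but folding or a binding partner can hide that epitope in fixed cells. Our distances could then describe precursor. Before measuring them, we will identically stain and image cells whose reducing blot shows precursor without detectable cleaved enzyme. If total-only vesicles occur there too, we will leave the isoform unassigned and report distances for vesicles lacking accessible propeptide. If they appear only alongside cleavage, we will confirm their contents by blotting isolated vesicles before attributing any movement to mature enzyme.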